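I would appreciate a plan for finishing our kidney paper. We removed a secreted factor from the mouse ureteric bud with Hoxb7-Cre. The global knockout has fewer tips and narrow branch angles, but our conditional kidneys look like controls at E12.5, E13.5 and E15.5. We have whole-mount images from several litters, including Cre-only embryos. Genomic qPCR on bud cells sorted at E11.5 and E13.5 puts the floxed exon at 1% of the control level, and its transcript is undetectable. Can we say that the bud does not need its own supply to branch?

Yes, you can say that for the stages and traits you examined. A normal conditional knockout is misleading when the driver leaves enough intact cells to sustain the tissue. That can happen even with an early, established line, and a later driver may then uncover a defect. Your qPCR removes that concern, because it measures the gene itself, in the right cells, as branching begins.

Finish the paper in the usual way.

1. Report the deletion. With a fraction p of alleles removed, the fraction of null cells lies between max(0, 2p − 1) and p. Your p of 0.99 means that 98–99% of bud cells are null. Show the transcript result alongside it.

2. Score tip number and branch angle, since those are the traits disturbed in the global knockout. Compare the same identified branches across embryos, and normalize any spacing measurements to size.

3. Compare mutants with Cre-only and Cre-negative embryos at each stage. Give the differences with confidence intervals, together with the fraction of embryos showing any abnormality, so that readers can see how small an effect you could have detected.

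4. State the conclusion: "Ureteric bud expression of this factor is dispensable for normal tip number and branch angle from E12.5 to E15.5." Do not extend it to adult kidney function, which you have not measured.

5. Discuss what the result leaves open. The bud may have no use for its own supply, or a paralog or the neighboring mesenchyme may compensate. Combined deletions would test this if you want to pursue it.

You need not delay submission to breed a second driver, which would add little when loss is already this thorough. Reports on how well drivers perform are mixed across labs, so repeat your qPCR check if you ever pair this line with another allele.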